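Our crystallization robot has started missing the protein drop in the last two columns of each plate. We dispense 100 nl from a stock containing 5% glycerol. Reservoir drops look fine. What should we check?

My first suspect is plate position or calibration, because a small offset can grow across the plate, and a 100 nl drop tolerates little error. Your 5% glycerol is unlikely to matter. First see whether the protein is landing off centre or not being delivered at all, by running dyed protein buffer into a clear plate.

1. If drops drift progressively sideways, clean the deck, reseat the plate and check the plate definition, then recalibrate the protein tip. It can be out even when reservoir dispensing is fine.
2. If drops are absent or shrink towards the end, the protein may be running out. Load 20 to 30% extra and check the dead volume and aspiration height.
3. If liquid stays on the tip, the plate may be warped or low at that end. Try another batch and adjust the dispense height in small steps.
4. If delivery is erratic, look for air or a dirty tip. Prime with degassed water, clean or replace the tip, and spin the protein for 10 minutes before loading.

Reversing the dispense order, if your software allows it, separates these quickly. Failures that stay in the same columns point to geometry, while failures that follow the last drops point to volume or air.

Until it's fixed, try 200 nl drops or reload halfway. Persistent drift after calibration needs a service visit.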